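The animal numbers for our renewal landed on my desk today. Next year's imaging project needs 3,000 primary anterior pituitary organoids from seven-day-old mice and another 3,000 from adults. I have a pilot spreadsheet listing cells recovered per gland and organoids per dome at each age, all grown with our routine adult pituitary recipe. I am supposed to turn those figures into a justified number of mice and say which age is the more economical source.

The arithmetic is easy: mice needed = target organoids ÷ (cells recovered per mouse × organoids per cell seeded). My worry is the last term. Adult medium contains a mixture of supplements that suppresses neonatal organoid formation. Paring it down could raise pup yield by an order of magnitude or more and leave adults about where they are. This spreadsheet could have me requesting far too many pups.

I therefore need a new pilot.

First, I will supplement our serum-free DMEM/F12 base as usual and add only RSPO1, EGF, SB202190 and cholera toxin at existing doses. FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide stay out. IL-6 helps prolonged passaging, which this project does not involve.

Second, I will make three or more independent suspensions per age, recording cell recovery and SOX2-positive fraction. Each goes into both reduced and routine medium, with 10,000 cells per Matrigel dome and one timetable for feeding and counting before passage.

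Third, I will compare ages within each medium, giving priority to the reduced one, and test the interaction by two-way ANOVA with medium matched within preparation. Organoids per seeded cell goes into my budget. Dividing that by the SOX2-positive fraction shows how much advantage remains per stem cell.

Fourth, I will verify that pups gain, adults lose nothing detectable, and the organoids stain for SOX2 but no pituitary hormones. An adult decline would make pups look misleadingly economical. Should the pattern fail, I will score single omissions against routine medium, note changes in both directions, retain the factors whose absence hurts, and try that set at both ages.

The recipe rests on few replicates from one group. My request will therefore use our own yields, with a margin for their spread, and name the medium they depend on.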